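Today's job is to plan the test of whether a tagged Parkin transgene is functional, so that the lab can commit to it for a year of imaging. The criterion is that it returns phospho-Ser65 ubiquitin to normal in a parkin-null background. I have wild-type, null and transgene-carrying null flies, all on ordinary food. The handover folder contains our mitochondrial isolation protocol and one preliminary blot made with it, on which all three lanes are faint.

A rescue only means something if the unrescued null is clearly high, so that faint null lane is my first concern. These flies should carry plenty of pS65-Ub, mostly on enlarged, broken mitochondria in muscle. Crude isolation largely misses this pool, which means even a dead transgene could appear to give normal levels. Perhaps the damaged organelles drop out in the clearing spin, or perhaps they shear into pieces that pellet too slowly. Neither has been established. A healthy ATP5A band would not reassure me, because they contain little of it.

I need detergent to reach the entire fly before I throw anything away. My plan is as follows.

1. I will collect 2–3-day-old males of each genotype, since age raises the signal.
2. I will chill RIPA (50 mM Tris pH 7.4, 150 mM NaCl, 1% NP-40, 0.5% deoxycholate, 0.1% SDS) and add protease and phosphatase inhibitors.
3. Fifteen flies will go straight into 180 µL with 1.4 mm ceramic beads. They get three 10-second bursts of beating, with cooling between, then 10 minutes on ice.
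4. I will spin cold at 21,000 × g for 5 minutes, take 90 µL of supernatant, respin it at that speed for 10 minutes and keep 50 µL.
5. I will blot 30 µg in LDS sample buffer and divide each lane's pS65-Ub signal by its total-protein stain.

The antibody can give unrelated bands, so I want a Pink1-null lane. Wild types given 5 mM paraquat for three days will show that detection works.

I expect a strong null signal and almost nothing in untreated wild types. Only with that gap in place will I judge the transgene by how far it closes it. If the answer is borderline, I can immunostain flight muscle, which involves no extraction.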